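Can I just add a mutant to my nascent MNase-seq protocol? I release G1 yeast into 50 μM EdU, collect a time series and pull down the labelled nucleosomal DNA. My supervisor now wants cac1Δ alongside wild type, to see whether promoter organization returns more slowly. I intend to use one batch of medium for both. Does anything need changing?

You could end up blaming CAF-1 loss for stress caused by your label. That EdU dose can activate the checkpoint and severely slow S phase in cac1Δ while sparing wild type, and collecting later won't cure it. The evidence is qualitative, so check your mutant with and without EdU.

Switch both strains to density labelling. Grow them fully heavy on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, arrest, transfer to light medium for an hour, and release without EdU. After MNase digestion, separate replicated heavy-light from unreplicated heavy-heavy DNA on CsCl, then sequence and compare both.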